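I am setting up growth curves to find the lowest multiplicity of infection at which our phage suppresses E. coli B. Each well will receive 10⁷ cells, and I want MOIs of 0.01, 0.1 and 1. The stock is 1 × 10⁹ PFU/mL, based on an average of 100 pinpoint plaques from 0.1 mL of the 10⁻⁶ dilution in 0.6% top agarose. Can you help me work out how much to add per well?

Measure the stock again first, because every MOI inherits any error in its titer. A 0.6% overlay can miss enough plaques that your wells would receive several times the intended dose. Simply diluting the agarose may not fix this. Even at a matched low percentage, it can yield fewer plaques than agar, at half the diameter or less.

Switch to 0.3% plain agar over 1.5% bottom agar. Since the effect is documented only narrowly, run 0.2% and 0.5% alongside it from the same dilution tubes. Do three independent runs in duplicate, without varying the lawn, overlay volume or incubation. Allow half an hour for setting on a level bench near 20 °C, with extra time for 0.2%, and keep lids up if layers might slide.

Look for the concentrations at which log titer levels off, and adopt the softest one giving stable plates with separate plaques. Then calculate:

Titer = plaques ÷ (mL plated × dilution).

Stock per well in mL = MOI × 10⁷ ÷ titer.

Predilute to get pipettable volumes, and use that overlay for all later stocks.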